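Can a tag change the answer without anything looking wrong? I have been reading about the yeast prion protein Sup35. A tagged fragment used to trace its aggregates can erase the size difference caused by a mutation, possibly by attracting chaperones that help break the aggregates up.

In the parasite Toxoplasma, an abundant, tight-binding lipid probe can create the vesicle cluster that it lights up, probably by tying up the lipid, while growth stays normal. One label removes a feature and the other adds one, but both participate in what they report.

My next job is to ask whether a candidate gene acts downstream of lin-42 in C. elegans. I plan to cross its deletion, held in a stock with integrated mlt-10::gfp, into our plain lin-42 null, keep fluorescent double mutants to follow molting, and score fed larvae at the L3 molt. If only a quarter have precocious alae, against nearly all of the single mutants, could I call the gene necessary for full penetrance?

My cross brings along a label that is active in the tissue I am scoring, and such a label can have a phenotype of its own. Like the Sup35 tracer, it could erase a mutant's defect, and like the lipid probe's cluster, that change would pass for biology. I would credit the deletion.

In fact, mlt-10::gfp alone brings lin-42 nulls down to roughly that frequency, and scm::gfp goes lower still. Their multicopy promoters may soak up a needed factor, though that is untested. I can't use an unmarked strain's penetrance as the baseline for a marked one. I will recover double mutants without the reporter and score them beside unmarked single mutants by DIC, starting with 20 each. I will compare both any alae and complete alae, and claim suppression only if it persists there.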